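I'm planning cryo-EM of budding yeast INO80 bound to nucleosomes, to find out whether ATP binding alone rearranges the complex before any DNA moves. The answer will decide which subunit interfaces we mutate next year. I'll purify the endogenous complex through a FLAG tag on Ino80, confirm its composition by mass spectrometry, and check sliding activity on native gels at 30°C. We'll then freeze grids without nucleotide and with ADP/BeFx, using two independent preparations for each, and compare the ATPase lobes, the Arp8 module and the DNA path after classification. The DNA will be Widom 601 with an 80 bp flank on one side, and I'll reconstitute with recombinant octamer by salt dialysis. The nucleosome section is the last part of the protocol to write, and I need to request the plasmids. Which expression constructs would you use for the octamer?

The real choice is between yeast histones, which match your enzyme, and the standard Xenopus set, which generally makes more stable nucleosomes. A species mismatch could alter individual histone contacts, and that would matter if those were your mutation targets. Could it also change whether you see a rearrangement at all? INO80 grips the histone surface while lifting DNA from it, so the shapes it can adopt may depend on how readily the octamer yields. A more stable, foreign nucleosome might hold the complex in its resting conformation even with ADP/BeFx bound. You would get two similar maps and conclude that ATP binding does little. Both preparations would share that bias, and a sliding gel at 30°C could look healthy even if the activated state were rarely occupied.

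I cannot say how large the effect would be, but a year of mutagenesis is too much to stake on its absence. I would request untagged Saccharomyces cerevisiae H2A, H2B, H3 and H4, matching both the dimer and the tetramer because either could matter. H4 is so highly conserved that the Xenopus version is a reasonable substitute if the yeast protein expresses poorly. Since yeast nucleosomes are more fragile, screen a few grids for intact particles before collecting the full datasets.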